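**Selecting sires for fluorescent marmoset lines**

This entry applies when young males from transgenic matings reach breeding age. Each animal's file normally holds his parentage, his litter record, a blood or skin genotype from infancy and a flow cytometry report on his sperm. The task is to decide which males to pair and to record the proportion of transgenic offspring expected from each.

1. Mark males with transgenic or untested littermates as unconfirmed, because blood stem cells shared before birth make routine genotypes unreliable.
2. Never select on sperm fluorescence. It can be substantial in a non-carrier, although the evidence is too slight to say how often.
3. Freeze and thaw cultured skin fibroblasts, then regrow them for a minimum of five days before PCR for the transgene and a host gene. This depletes a sibling's blood cells.
4. Include cultures from females with male littermates, since absence of SRY shows that depletion worked.
5. Test sperm DNA by PCR against known positives and negatives, because offspring inherit the gene, whereas cytometry detects protein.
6. Approve males positive in both tests, and expect no transmission from double negatives. Recheck unclear cases with purified sperm, as immune cells can contaminate semen.
7. Record expected transmission as 1 − 0.5^n for n inherited, unlinked, hemizygous insertions. Test-breed mosaic founders, since only part of their germline may carry the transgene.
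8. Genotype offspring as in step 3 to check the forecast. Assess expression separately, because transgenes can be silenced.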